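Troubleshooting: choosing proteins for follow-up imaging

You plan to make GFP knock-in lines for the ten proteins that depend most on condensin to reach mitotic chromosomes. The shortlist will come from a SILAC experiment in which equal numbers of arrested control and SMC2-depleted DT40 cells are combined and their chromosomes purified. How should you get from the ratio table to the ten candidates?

Before ranking anything, read the core histone ratios with normalization off. Combining cells before purification makes SMC2-depleted chromosomes seem to lack almost half their histones, although histone per DNA is preserved, so your shortlist could include false losses. Dividing by H4 alone does not make the table interpretable. The evidence is limited and the cause unsettled, so let your own ratios decide.

If the histones balance, proceed. If they shift together, purify each population separately, combine equal DNA, and confirm that the histones now match. Then divide each depleted/control ratio by H4's and choose candidates from those values.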